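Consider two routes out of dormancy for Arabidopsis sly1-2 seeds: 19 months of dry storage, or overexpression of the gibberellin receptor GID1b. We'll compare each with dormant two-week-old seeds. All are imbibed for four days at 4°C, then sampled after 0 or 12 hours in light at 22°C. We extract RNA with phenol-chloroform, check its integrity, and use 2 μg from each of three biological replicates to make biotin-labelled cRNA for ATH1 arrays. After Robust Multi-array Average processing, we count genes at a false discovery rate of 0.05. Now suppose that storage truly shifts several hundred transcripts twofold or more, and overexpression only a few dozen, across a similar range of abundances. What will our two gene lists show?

Robust Multi-array Average processing includes quantile normalisation, which gives every array the same intensity distribution. We might therefore worry that it would erase part of the storage response. That would matter if a large share of the transcriptome moved, especially in one direction. Here, several hundred transcripts represent only a few percent of the roughly 22,800 probe sets on ATH1, so the unchanged majority anchors the normalisation and the affected genes still stand out.

Both comparisons also use the same platform, imbibition schedule and number of replicates, and their responsive transcripts span similar abundances. We should thus have broadly similar ability to see a twofold change in each. We will miss some weakly expressed or variable transcripts, and the false discovery procedure sets a somewhat stricter threshold when true changes are scarce. This may trim the overexpression list a little more, but it preserves the order of the two lists.

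We therefore expect a long list for storage, in the hundreds, and a short one for overexpression, from a handful to a few dozen, with GID1b itself prominent. Exact counts will vary between the 0 and 12 hour samples, and some consistent changes below twofold may also qualify. On average, no more than about 5% of the entries should be false positives. The roughly tenfold gap will reflect the real difference, with dry storage altering far more transcripts than receptor overexpression does.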